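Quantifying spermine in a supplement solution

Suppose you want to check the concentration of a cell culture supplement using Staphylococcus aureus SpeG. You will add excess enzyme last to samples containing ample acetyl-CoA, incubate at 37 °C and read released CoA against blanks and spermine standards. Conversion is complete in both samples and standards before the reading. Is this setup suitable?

Yes. Protocol choice becomes a problem when this enzyme is used to measure kinetic constants. Its apparent efficiency is over a thousand times higher when prior polyamine exposure is combined with detergent, a cooler reaction, less enzyme and more acetyl-CoA, although the responsible change is unidentified.

Your reactions go to completion, so the signal reflects how much spermine was present. A faster enzyme would only reach that endpoint sooner. Add the enzyme last as planned, subtract the blanks and read the concentration from your standards.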